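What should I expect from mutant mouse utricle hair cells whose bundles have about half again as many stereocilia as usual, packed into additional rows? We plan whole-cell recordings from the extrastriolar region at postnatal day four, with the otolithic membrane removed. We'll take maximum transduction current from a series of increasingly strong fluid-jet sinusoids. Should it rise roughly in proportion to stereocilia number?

It might, if the additions carry working channels, but your recording may not show it. You are relying on one external push to engage every element of a crowded assembly. Where some elements are poorly driven, the force needed to bring them in can exceed what the assembly withstands, and then no amplitude gives the full response.

This is a problem in immature cochlear inner hair cells with extra rows. Weak jets probably leave rows understimulated, and strong ones can split the bundle before all its channels open. The evidence is narrow, and utricular bundles are built differently, so for your cells it is only a suspicion. If it holds, expect a smaller increase than the anatomy suggests, or none, which would tempt you to call the added rows silent.

You can check with an excitatory offset, which can recruit more current without damage in the cochlear case. Keep the sinusoid at an amplitude that leaves the bundle cohesive. Deliver two matching bursts with a step toward the tallest row between them. Five cycles at 50 Hz and a 100 ms step at a quarter of peak drive are reasonable first guesses. Increase the step gently until the second response grows no further, and run some pairs without it.

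Then divide the second peak-to-peak current by the first. A value near one with flattened peaks supports saturation, and a value below one suggests adaptation, rundown or damage. A value above one that depends on the step points to missed current, in which case use the larger reproducible response for your comparison with stereocilia number.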